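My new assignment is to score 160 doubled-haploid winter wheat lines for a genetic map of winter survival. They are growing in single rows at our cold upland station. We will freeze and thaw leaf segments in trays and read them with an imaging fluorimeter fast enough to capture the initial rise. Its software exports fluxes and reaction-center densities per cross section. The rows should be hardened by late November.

November scores could leave me mapping something only weakly related to survival, because freshly hardened leaves represent the plant poorly. I will instead cut undamaged leaves in February, after weeks of frost and before growth restarts.

Lacking survival counts, I will screen the run using line means. Trapping (TRo/CS), electron transport (ETo/CS) and reaction-center densities (RC/CSo and RC/CSm) should each correlate negatively with dissipation, Fo − TRo/CS. Any positive sign sends me back to sample later. This screen is provisional, so I will also test regrowth in the extreme lines.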